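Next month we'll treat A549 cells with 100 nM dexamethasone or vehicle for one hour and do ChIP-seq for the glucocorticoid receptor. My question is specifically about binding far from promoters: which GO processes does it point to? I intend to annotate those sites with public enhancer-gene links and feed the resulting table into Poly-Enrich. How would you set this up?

Make sure that table contains every distal site, including those the public links miss. Leaving them out feels cautious, yet it forfeits the map's significant lead over just picking the nearest gene.

First select peaks more than 5 kb from any transcription start site. Build the map from DNase and FANTOM5 enhancers pooled over cell types, joined to genes by ChIA-PET, FANTOM5 and DNase-correlation links. Use the intervals as supplied, since padding to 1 kb backfires far more often than it pays. Assign linked peaks to their partners, then place each remaining peak with the gene that starts nearest to it. That placement doesn't prove the receptor controls the gene.

For recovery of known functions, expect F1, the balance of precision and recall, to be around 0.2 higher than with nearest-gene assignment of the same distal peaks, although your margin may differ. Distal peaks alone won't beat a nearest-gene analysis of all peaks. Since your question is strictly distal, leave promoters out and test the linked and leftover sites together.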